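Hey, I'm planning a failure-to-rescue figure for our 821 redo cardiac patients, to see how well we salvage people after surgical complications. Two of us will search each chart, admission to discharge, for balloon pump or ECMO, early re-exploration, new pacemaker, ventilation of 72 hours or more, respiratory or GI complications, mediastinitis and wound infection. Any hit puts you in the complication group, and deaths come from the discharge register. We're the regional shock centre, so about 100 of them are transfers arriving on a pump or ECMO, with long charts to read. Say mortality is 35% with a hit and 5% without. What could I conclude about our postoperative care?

You couldn't conclude much about postoperative care, because that 35% wouldn't be a failure-to-rescue rate. Searching from admission to discharge means the 100 or so transfers who arrive on a pump or ECMO score a hit before you've operated. Their support reflects how sick they were on arrival, yet their deaths would count as failures to salvage a surgical complication.

Counting mechanical support is reasonable when it's newly needed after surgery, since that is just the kind of deterioration you're trying to rescue people from. A handful of preoperative cases wouldn't matter much either. But these are 12% of your cohort, all land in the complication group, and patients in shock going into a redo are likely to have very high mortality.

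For illustration, suppose 300 patients have a hit, giving 105 deaths at 35%. If 50 of the 100 transfers die, they supply nearly half of those deaths, and the rate among the rest is 55 of 200, or about 28%. If 60 die, it's about 23%. The real shift depends on your counts, but it probably makes your rescue look worse than it is. It also keeps your sickest arrivals out of the 5% group, so the gap between the groups partly reflects preoperative condition.

I'd change the abstraction form before you start on the charts. Record when each event began, and count only those arising during or after the operation. That goes for ventilation and respiratory or GI problems too, since transfers may bring those with them. Support that simply continues from before surgery shouldn't be a hit. Then report deaths among patients with a new complication, showing those on preoperative support separately. To judge how good your rescue is, compare that figure with a risk-adjusted benchmark that uses the same complication list.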